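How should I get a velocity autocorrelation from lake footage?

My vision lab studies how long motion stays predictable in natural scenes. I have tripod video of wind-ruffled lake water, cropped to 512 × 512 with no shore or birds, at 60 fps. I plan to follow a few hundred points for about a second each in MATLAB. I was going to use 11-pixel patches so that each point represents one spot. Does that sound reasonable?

One wavelet on a lake is much like the next, and none holds its shape for long. An 11-pixel patch therefore has little to lock onto. Even KLT's usual 31 pixels and three pyramid levels can send points skipping across the image, making motion seem less predictable than it is.

Go much bigger. In `vision.PointTracker`, set `BlockSize` to `[129 129]` to take in lots of wavelets, and `NumPyramidLevels` to `1` to avoid remote lookalikes. Also set `MaxBidirectionalError` to `8`, because a subpixel requirement can wipe out the majority of your tracks.

Pick minimum-eigenvalue features at each interval's midpoint and run 32 frames forward and backward, repeating over many intervals. Calculate v(t) = x(t+1) − x(t), then remove the mean across all tracks before correlating. Removing each track's own mean introduces negative correlation at long lags.

This advice comes from limited practical experience, so try widths of 31, 65 and 129 and view the overlays. Choose a narrower one only if skips are no more common. You will lose small-scale motion at 129.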